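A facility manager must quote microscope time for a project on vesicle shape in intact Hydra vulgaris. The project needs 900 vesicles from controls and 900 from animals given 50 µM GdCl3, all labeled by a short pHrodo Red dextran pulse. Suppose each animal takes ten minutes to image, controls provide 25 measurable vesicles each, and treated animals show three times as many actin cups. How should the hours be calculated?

Cup counts come from catching temporary structures in progress, whereas a pHrodo punctum appears only when dextran has been enclosed and acidified enough to be seen. The project's workload depends on the second kind of count.

**1. Can the treated booking be cut to a third of the control booking?**

It cannot be cut on this evidence. Cups become more numerous when they last longer as well as when they form more often. In intact Hydra vulgaris, GdCl3 can markedly increase them without detectably increasing vesicles labeled by a short pHrodo pulse. It is not known whether the extra cups fail to close or produce vesicles that the dye misses. Either way, a vesicle that cannot be seen cannot have its shape measured.

**2. What should the provisional quote be?**

Use hours = (vesicles needed / vesicles per animal) × minutes per animal / 60, and enter the control yield for both conditions. Each needs 900 / 25 = 36 animals, or six hours, making twelve hours altogether. A quote scaled to cups would allow the treated group just 12 animals and two hours. At the control yield, that would collect only 300 of its 900 vesicles.

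**3. How is the quote made firm?**

Measure the treated yield, which could lie above or below the control value. Put intact animals in about 5 µg/ml pHrodo Red dextran (10,000 MW) for 20 minutes, with or without 50 µM GdCl3. Rinse them in Hydra medium, anesthetize them in 2% urethane and image without delay, since urethane is cytotoxic. Count the puncta that meet the project's criteria for shape measurement, using the same imaging volume in both groups. Repeat with a fresh batch, and put each group's yield into the formula.

The manager should quote twelve hours plus pilot time, extend the booking if treated animals yield less, and shorten it only if they repeatably yield more measurable vesicles.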